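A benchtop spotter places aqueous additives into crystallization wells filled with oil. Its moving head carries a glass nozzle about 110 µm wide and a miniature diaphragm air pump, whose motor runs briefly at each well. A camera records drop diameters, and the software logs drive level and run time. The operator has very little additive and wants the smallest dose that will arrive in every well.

Each recorded drop begins with a motor at rest. As a simple model, let pressure rise as P(t) = P₀(1 − exp(−t/τ)), where P₀ is the steady pressure and τ is the rise time.

Flow starts at Pc = 2γ/R, for interfacial tension γ and meniscus radius R. Pressure is then climbing at (P₀ − Pc)/τ, so a small threshold variation δP shifts the onset by about τδP/(P₀ − Pc).

Lowering P₀ therefore makes the onset less certain. Filling every well then takes a longer pulse, and the smallest dependable dose can roughly double.

It follows that the operator should select maximum drive and start at 10 ms, without a restrictor. Shorten the run by 1–2 ms at a time, converting replicate diameters with V = πd³/6. Keep the last duration before misses appear or scatter climbs, and confirm it in fresh wells. Ease the drive if the nozzle jets.

This model is plausible but unverified, so repeat the sweep for each nozzle, additive and pressure.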